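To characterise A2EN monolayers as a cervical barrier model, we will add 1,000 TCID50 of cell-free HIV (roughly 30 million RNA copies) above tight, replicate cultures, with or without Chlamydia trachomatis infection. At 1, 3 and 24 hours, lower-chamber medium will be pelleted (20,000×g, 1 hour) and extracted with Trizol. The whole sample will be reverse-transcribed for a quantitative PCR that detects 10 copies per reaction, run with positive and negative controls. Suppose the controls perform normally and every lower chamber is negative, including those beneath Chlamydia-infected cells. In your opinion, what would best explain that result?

The first thing I would weigh is whether virus could cross and go undetected. Your input is about 30,000 RNA copies per TCID50, and the PCR detects 10. An hour at 20,000×g should pellet much of the virus from a small volume, although an invisible pellet and a Trizol extraction invite losses. Even if only a tenth reached the reaction, you would detect about 100 copies, which is roughly three millionths of the input, or 0.003 TCID50. To hide one infectious dose, overall recovery would have to fall below about 0.03%. A stray virion cannot be excluded, but meaningful passage of infectious virus is unlikely to be missed. Loss of infectivity at 37°C would not hide it either, since packaged RNA outlasts infectivity.

The other question is whether virus would get through in time even without cells. A virion diffuses at a few square micrometres per second, covering roughly a millimetre in a day, so a substantial fraction should meet the monolayer. At around 120 nm, it also fits through standard pores of 0.4 µm or larger. The filter and any coating will slow or adsorb some, but even 0.1% passage would deliver 30,000 copies, far above your limit. Slow transport could contribute to the one-hour negative, but is a poor explanation at 24 hours. A coated insert without cells, processed identically, would confirm both passage and recovery.

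The best explanation is that tight A2EN monolayers are an effective barrier to cell-free HIV, and that Chlamydia infection under these conditions does not measurably breach it. That is reasonable, since tight junctions exclude particles of this size and Chlamydia grows within cells that generally stay intact until late in its cycle. I would report no detectable crossing over 24 hours, leaving open cell-associated virus and later, lytic stages of chlamydial infection.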